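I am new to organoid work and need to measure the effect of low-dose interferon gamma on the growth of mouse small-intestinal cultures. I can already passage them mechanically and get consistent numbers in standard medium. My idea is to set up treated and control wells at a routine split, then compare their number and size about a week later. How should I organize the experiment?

Let the fragments recover before they meet the cytokine. Passaging injures them, and in that state as little as 0.25 ng/mL IFNγ prevents some from becoming organoids. Treating at the split can thus make a tolerated dose appear toxic, and controls will not expose the problem because they experience the injury alone.

Distribute a single suspension among your wells and start them all in standard medium. Leave them for an identical period of at least 90 minutes, with a full day being convenient. Take a baseline count and begin 0.25 ng/mL IFNγ or vehicle. Renew it two days later and remove it after about four days in total, as stem cells can decline by five. Assess survival by number and growth by area on day 6.

Neither interval is firmly established for every line. Check recovery by piloting immediate and delayed dosing, each against vehicle, and scoring the fraction of fragments that form viable organoids. If losses persist with the delay, extend it or use less IFNγ. Check regrowth by splitting equally on day 7 and counting three days afterward.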